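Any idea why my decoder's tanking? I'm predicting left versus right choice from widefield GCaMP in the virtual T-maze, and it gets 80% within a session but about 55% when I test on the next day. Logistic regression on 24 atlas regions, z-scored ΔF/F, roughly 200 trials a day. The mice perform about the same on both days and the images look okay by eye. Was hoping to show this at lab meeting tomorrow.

My best bet is that the decoder relies on small differences between highly correlated regions, so a slight change in alignment or scaling breaks it overnight. The other main possibility is that the 80% is inflated, since random cross-validation can exploit slow drift when mice repeat choices in runs.

Check that first by cross-validating each day separately in five contiguous blocks, keeping whole trials together and scoring balanced accuracy. If both days fall toward 55%, there was little to transfer. If only day two does, look for dropped frames, shifted trial timing or swapped imaging channels.

If both hold up, plot day one's decoder output on day two's trials, split by choice. Separated distributions with a misplaced threshold (good AUC, poor accuracy) indicate an offset. Z-score each day using its own mean and SD, and balance the class weights in case side bias has changed.

If the distributions overlap, overlay the two mean images and check the vessels, since misalignment is easy to miss side by side. Register day two to day one and re-extract with one set of masks. Then refit with stronger L2 regularization, trying C from 0.001 to 1 and tuning on day one only. Using left minus right hemisphere differences as features is also worth a try, because it cancels much of the shared arousal and hemodynamic signal. Compare the same maze segment on both days, as running speed can shift what a fixed time window captures. If transfer still fails, train on several days and hold one out.

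For tomorrow, show the within-day and cross-day scores in both directions, alongside each day's right minus left activity map. With 200 trials, 55% is within the noise around chance, and I wouldn't call it representational drift yet. Use a window before the mouse starts turning if you can, because someone will ask whether you're decoding movement and visual flow.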